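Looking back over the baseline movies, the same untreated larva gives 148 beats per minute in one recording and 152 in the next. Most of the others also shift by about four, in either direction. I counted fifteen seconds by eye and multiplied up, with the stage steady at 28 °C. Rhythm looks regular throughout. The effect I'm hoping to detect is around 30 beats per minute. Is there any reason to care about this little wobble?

No, that wobble is just the resolution of your counting. Multiplying a fifteen-second count by four makes each beat worth 4 beats per minute, so 148 and 152 are simply 37 and 38 beats. Even a perfectly steady heart will give that difference, depending on where in the cycle the window starts.

Your expected effect of 30 beats per minute is seven or eight beats per window, comfortably above that step. With a regular rhythm and steady temperature, there is no reason to repeat or recount the baselines.

For the experiment itself:

- Keep the same counting method, and code the movie filenames so that you score them blind.
- Average repeat recordings to give one value per larva per condition, since the larva is your replicate.
- If you record before and after treatment, compare each larva's change with the changes in controls recorded at the same times.

Use 150 as this larva's baseline and carry on.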